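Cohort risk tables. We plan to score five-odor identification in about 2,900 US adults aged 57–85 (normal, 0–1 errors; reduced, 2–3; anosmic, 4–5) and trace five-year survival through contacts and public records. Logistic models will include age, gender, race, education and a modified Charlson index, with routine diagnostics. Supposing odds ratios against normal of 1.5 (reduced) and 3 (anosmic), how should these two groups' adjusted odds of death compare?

Both odds ratios share a reference group and come from one model, so I can divide them. What I want to check is whether the adjustment suits these people.

The Charlson index was developed to predict mortality in hospital patients. It relies on diseases being diagnosed and on fixed weights capturing their lethality. Older adults in a cohort have much the same chronic diseases, though often milder and less completely recorded, so I expect it to transfer reasonably well. Could a single score still underweight something like dementia, which both impairs smell and kills? It could, but as a rough illustration, a condition that tripled the odds of death beyond what the model captures, present in 15% of the anosmic group and 5% of the reduced group, would inflate their contrast only about 1.2-fold. Producing a doubling would take a far larger imbalance, which seems unlikely after adjustment for age and illness. It also bears on why the groups differ, while the table only reports an adjusted association.

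I would therefore report that the anosmic group has twice the adjusted odds of five-year death of the reduced group, since 3 divided by 1.5 is 2. The ratio of risks will be somewhat smaller. For the confidence interval, I would refit with reduced as the reference.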